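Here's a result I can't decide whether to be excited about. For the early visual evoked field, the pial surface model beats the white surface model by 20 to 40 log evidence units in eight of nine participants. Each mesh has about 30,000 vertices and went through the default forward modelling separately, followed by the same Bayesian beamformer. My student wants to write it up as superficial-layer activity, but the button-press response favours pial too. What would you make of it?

I wouldn't call it superficial-layer activity yet. A difference of 20 to 40 is strong evidence for one model, but the models differ in more than depth. Both responses could be superficial, yet a pial win in both makes me suspect a general advantage for that mesh.

My first suspect is orientation. Default pipelines usually take dipole directions from each decimated mesh's normals, so separately reduced surfaces differ in orientation and sampling, which can outweigh 2 to 3 mm of depth. Decimate them together to keep vertices paired, give each pair the same orientation along the white-to-pial link vector, and regenerate the lead fields.

Next is depth bias. Pial vertices are generally closer to the sensors and have stronger lead fields. Check whether the preference tracks that strength difference, and whether it survives lead field normalisation and holds where the white surface is closer.

The quickest check, though, is that both inversions saw identical data. In SPM, spatial modes can be derived from each model's lead fields, making the free energies incomparable. Use the same spatial and temporal projections for both.

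Then simulate sources on each surface at your real SNR, with realistic coregistration error and patch widths of about 5 and 10 mm, and run the whole pipeline. If white sources come out as pial, you have demonstrated the bias. Prestimulus data should show no comparable preference, and a real laminar effect should fade as you add several millimetres of coregistration error. Without head-casts or similar precision, the distinction may be out of reach.

I'd get excited if the effect survived and reversed where predicted, for example with visual alpha favouring white and gamma favouring pial. A sliding time window would help too, since early input arrives mainly in layer 4 and fits neither surface neatly. Until then, your student can say that the pial model fits better under this pipeline.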